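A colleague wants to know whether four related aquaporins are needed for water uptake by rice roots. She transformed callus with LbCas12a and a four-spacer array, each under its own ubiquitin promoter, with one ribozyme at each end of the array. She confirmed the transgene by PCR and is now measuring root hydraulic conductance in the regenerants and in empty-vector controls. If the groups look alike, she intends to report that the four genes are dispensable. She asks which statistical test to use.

No test can support that conclusion until the plants are known to be quadruple knockouts. Although Cas12a processes arrays, her layout tends to leave most rice regenerants short of biallelic editing at one or more targets. Any surviving aquaporin allele could mask the phenotype.

She should sequence all four amplicons in each plant and classify the sites as wild type, monoallelic, biallelic or chimeric. Only plants with disruptive biallelic changes throughout belong in the knockout group.

If too few qualify, she should retransform, keeping the dedicated Pol II guide promoter and giving every crRNA its own hammerhead and HDV ribozymes in a tandem Golden Gate assembly. That combination can make editing nearly complete, whereas either feature alone falls short. Not every laboratory sees the same advantage, so she should verify it with the same spacers and at least 30 lines per design.

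She can then compare independent, confirmed knockouts with controls, and ask whether the confidence interval for the difference excludes a meaningful loss of conductance.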